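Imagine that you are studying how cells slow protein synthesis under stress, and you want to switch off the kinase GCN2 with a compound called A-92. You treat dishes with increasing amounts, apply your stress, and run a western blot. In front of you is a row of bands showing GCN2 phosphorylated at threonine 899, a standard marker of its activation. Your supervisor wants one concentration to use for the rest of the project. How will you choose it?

You should look at what the kinase does to its substrate, eIF2α. A-92 can block that reaction while GCN2 goes on phosphorylating itself. Perhaps a trickle of activity is enough for self-phosphorylation but cannot keep the substrate ahead of phosphatases, although that explanation is untested. If you wait for threonine 899 to go blank, you may declare the drug useless. You may also add so much that it raises eIF2α phosphorylation by itself, which can take just a few times the useful dose.

So run twofold dilutions, with and without stress, and divide the serine 51 signal by total eIF2α. Subtract the unstressed vehicle ratio from every value. Now divide each stressed, drug-treated value by the stressed vehicle value. That is the fraction of the response remaining. You want the lowest dose that takes it near zero without raising phosphorylation in unstressed cells, even if phospho-GCN2 is still dark.

Laboratories do not all see this behavior. Test it in your cells, and confirm that removing GCN2 genetically suppresses the response similarly.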